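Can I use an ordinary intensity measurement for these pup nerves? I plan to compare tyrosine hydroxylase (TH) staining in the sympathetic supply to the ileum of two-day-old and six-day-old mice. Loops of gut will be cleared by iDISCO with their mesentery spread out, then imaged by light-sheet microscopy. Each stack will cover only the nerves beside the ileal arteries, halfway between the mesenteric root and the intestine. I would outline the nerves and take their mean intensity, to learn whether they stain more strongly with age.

A hasty analysis that borrowed the exclusions used for gut wall would throw away the very nerves you want to measure. Your ordinary measurement is the right one.

Those exclusions matter when TH intensity stands for innervation of the wall itself. Images of cleared neonatal mouse ileum show that an apparently intact piece can lack some of its outer muscle and myenteric plexus, and that incoming axon bundles fluoresce intensely. For that measurement, people reconstruct the surface in 3D, keep regions with both plexuses complete and trim off the bundles.

Your stacks lie halfway along the mesentery and contain no gut wall. Whatever has happened to the muscle coat farther along, and at whatever stage of preparation, neither plexus contributes to your signal or your volume. The bundles are your subject, so their brightness belongs in the result.

The usual procedure will do:

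1. Stain and clear both ages together, and image them with the same laser power, exposure and voxel size.
2. Outline the nerves beside the arteries in each stack, using one outlining rule throughout.
3. Subtract background from the TH channel as you normally would.
4. Sum the corrected intensity inside the outlines and divide by the number of voxels they contain. This gives a mean, so a nerve does not score higher simply for being larger.
5. Average the nerves from each pup to obtain one value per animal.
6. Compare the two ages, allowing for pups that share a litter.

Go ahead with the outlines you planned, and report the result as mean TH intensity in the mesenteric nerves at two and six days.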